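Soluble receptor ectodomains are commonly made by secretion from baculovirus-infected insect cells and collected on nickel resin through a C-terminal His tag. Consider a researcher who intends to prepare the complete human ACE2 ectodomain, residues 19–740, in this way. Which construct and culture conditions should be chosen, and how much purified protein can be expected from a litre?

Use the T371W variant, cultured without EDTA, unless the experiment requires catalysis. The unmodified ectodomain is a poor choice under standard conditions because it is a zinc carboxypeptidase that cuts off its own C-terminal tag. Although the cells secrete it normally, much of the product can no longer bind nickel or anti-His antibody, and the culture appears to have failed.

The substitution obstructs the substrate pocket. The variant keeps its tag, remains dimeric and yields approximately 10 mg/L. It retains slight activity.

Enzymology calls for wild type, with 1 mM EDTA added at infection. Capture it on EDTA-resistant nickel resin and store it in 100 µM EDTA. Before an assay, dilute the EDTA to 1 µM and incubate with 10 µM zinc chloride for 30 minutes at room temperature. The yield is 1 mg/L at best, and EDTA imposes the same penalty on the variant.

These procedures are established for the TEV-His10 construct harvested from Sf9 cells at 96 hours. With that system, choose one of them, and allow at least ten times the volume for active enzyme.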